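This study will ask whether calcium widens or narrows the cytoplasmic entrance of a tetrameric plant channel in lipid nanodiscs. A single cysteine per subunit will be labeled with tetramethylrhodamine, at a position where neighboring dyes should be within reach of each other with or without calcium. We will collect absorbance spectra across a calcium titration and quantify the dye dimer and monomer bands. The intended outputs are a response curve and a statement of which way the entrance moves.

Rhodamine H-dimers depend on face-to-face alignment as well as contact, so their abundance need not track proximity. In single-tryptophan KcsA in detergent, heavily labeled with tetramethylrhodamine at the inner gate, dimer absorbance rises while acid drives the sites apart. This reversal is not established for plant channels, bilayers or calcium. Because our dyes could meet in both states, the analysis will allow stacking to change either way.

**State marker.** Blank-corrected A520/A554 from one heavily labeled batch will be plotted against calcium, with no direction assigned.

**Direction.** Fluorescence anisotropy will be measured at 0.4–0.6 dyes per subunit and in a control at about 0.05, where most labeled channels carry one dye. Control minus heavy anisotropy gives the extra depolarization from homo-FRET, the transfer of energy between identical dyes. Lifetimes will be checked throughout the titration, since a decrease would itself raise anisotropy. Values will not be converted to distances.

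**Decision rule.** With lifetimes constant, we will report widening if calcium reduces the extra depolarization and narrowing if calcium increases it.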